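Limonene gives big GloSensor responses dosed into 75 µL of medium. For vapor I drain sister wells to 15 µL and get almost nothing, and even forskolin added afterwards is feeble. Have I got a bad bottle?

Probably not. If the same bottle works in liquid, the limonene is active, and forskolin bypasses the receptor, so its feeble response points to the cells or reporter. My bet is the drain to 15 µL. Such a thin layer tends to weaken vapor responses despite the shorter diffusion path, even with a hydrophobic odorant. The reason isn't settled, but in a standard 96-well plate, the meniscus leaves the central cells barely covered, and a little evaporation may dry them or concentrate the medium.

These are the causes I'd consider, likeliest first:

- The cells have too little medium or are being damaged by aspiration. Start by loading every well with 50 µL and leave it on, since vapor will still reach them. Use a humidified chamber and HEPES-buffered or CO2-independent medium, because bicarbonate medium quickly turns alkaline in air.
- The limonene vapor is toxic. Neat limonene in a closed chamber can deliver a membrane-damaging dose, especially through a thin film. Try 0.01 to 1% in mineral oil, with exposures of a few minutes.
- The substrate is being diluted. Draining alone reduces its amount without changing its concentration, but refilling or adding forskolin in plain buffer dilutes it. Keep GloSensor reagent at the loading concentration in anything you add.

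To separate these, prepare two plates with wells at 75, 50 and 15 µL. Expose one to limonene and the other to clean air in a separate chamber for the same time. Read before draining and after exposure, then bring all wells to the same volume with substrate-containing medium and 10 µM final forskolin.

If the 15 µL wells fail even in clean air, it's the draining. If forskolin fails only after limonene, reduce the vapor dose. If forskolin now works everywhere, suspect substrate dilution or a low-volume effect that refilling reversed. A quick look under the microscope helps too, as drying tends to damage the center of the well, while aspiration leaves a bare patch near the tip. Keep whichever volume gives the largest limonene signal after subtracting its clean-air control, which may be the full 75 µL.

Should forskolin recover but vapor still do nothing at 50 or 75 µL, raise the source concentration stepwise and let the headspace equilibrate before adding the plate. Use a small glass chamber, because many plastics soak up limonene.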